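Does a brighter cell always mean a busier gene? Yeast exposed to mating pheromone can accumulate extra fluorescent reporter even from promoters that pheromone does not regulate. The boost grows with dose, just as real induction would, and can hide repression.

Dimness can be equally deceptive. Packing curcumin into emulsion droplets lowers the fluorescence of their tracer, DiD, although nobody knows how. Cells could take up just as many droplets and appear to contain fewer. In both cases, treatment changes how much light a given amount of activity yields.

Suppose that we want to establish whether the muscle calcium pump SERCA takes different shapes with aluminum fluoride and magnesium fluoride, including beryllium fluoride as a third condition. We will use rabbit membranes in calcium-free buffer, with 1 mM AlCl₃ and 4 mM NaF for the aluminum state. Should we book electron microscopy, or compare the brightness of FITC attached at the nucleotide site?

Comparing brightness requires the relation between shape and light to hold across treatments. An additive that alters that relation produces a difference even when shapes are identical. Here the analogs are the pheromone or drug, and FITC is the reporter. On the related gastric pump, this aluminum mixture quenches FITC strongly and apparently nonspecifically, overwhelming real changes of about 8%. For SERCA that is a suspicion, but it could make aluminum look falsely unique. Controls without fluoride or without label would give no warning, because dye and complex never meet in them.

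Choose microscopy for the aluminum comparison. Use FITC to compare beryllium and magnesium fluoride with true E2P, the phosphoenzyme formed from Mg²⁺ and phosphate, under conditions suited to SERCA. To settle the suspicion, add each complete mixture to free dye and denatured labeled membranes while monitoring pH. Do not calibrate away a response, as one might for droplets, since free and bound dye may differ. Admit aluminum only if both tests stay flat at a fully inhibiting concentration.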